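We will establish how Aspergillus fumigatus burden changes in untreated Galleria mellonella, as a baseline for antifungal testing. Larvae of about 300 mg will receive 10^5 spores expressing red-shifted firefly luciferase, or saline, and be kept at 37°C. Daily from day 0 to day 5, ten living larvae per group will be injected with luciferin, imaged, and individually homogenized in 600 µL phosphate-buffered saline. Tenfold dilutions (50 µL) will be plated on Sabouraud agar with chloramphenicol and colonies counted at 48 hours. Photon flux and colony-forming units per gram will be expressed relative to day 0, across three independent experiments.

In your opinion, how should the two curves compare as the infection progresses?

I picture one spore arriving in the haemolymph. On day 0 it is dormant or just swelling, gives little light, and survives homogenization to form one colony. Over the next several hours at 37°C, if it escapes the haemocytes, it germinates. It then becomes a branching filament, with ever more cytoplasm making luciferase, tangled in tissue and melanized nodules.

When luciferin arrives, all that living cytoplasm can contribute light. Minutes later, in the homogenizer, the filament either stays in a clump, giving one colony, or is torn, leaving some viable fragments and some emptied compartments. Clumps also settle while awaiting dilution. The fungus makes essentially no new spores inside a living larva. For colony counts to track growth, viable fragments would have to multiply in proportion to mass, which is very unlikely. Meanwhile, every spore killed by haemocytes is a colony lost.

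I also wonder whether melanin and limited oxygen could dim the light. They probably will somewhat, although red emission helps, and they are unlikely to cancel a manyfold rise in biomass. Late samples will also be biased downwards in both assays, because only surviving larvae are measured.

I therefore expect the curves to diverge. Photon flux should climb steeply, by roughly one or more orders of magnitude, perhaps levelling off late, while colony-forming units per gram stay about flat or fall even as larvae sicken. Some of the early rise in light will reflect spores waking up. I would use flux as the baseline, confirm it with fungal DNA qPCR or histology, and avoid reading flat counts as a contained infection.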